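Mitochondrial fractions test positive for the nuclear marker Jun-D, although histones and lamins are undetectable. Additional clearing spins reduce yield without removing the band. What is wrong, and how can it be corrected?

The marker is probably the problem, and your fractions may be fine. Jun-D, like c-Jun, also resides in mitochondria in some human cells, including HepG2, so its band can't establish nuclear contamination. Undetectable histones and lamins, plus a band that survives clearing, argue against nuclear carryover. Drop the extra spins and judge purity by histone H3 and lamin B1, using a dilution series of nuclear fraction to confirm that you could detect 1 to 2% contamination.

A real mitochondrial pool is the likeliest explanation, though it may depend on cell type. Jun-D can also leak from nuclei during lysis and stick to organelles, or the antibody may recognize an unrelated mitochondrial protein. If you only need clean mitochondria, you needn't settle which.

If the band matters, first try an antibody against a different epitope, ideally alongside a Jun-D knockdown. A band that persists while nuclear Jun-D falls suggests cross-reactivity, so change antibodies.

If it is Jun-D, treat fresh mitochondria with about 50 µg/mL proteinase K for 20 minutes on ice, with and without 1% Triton X-100, stopping with PMSF. Loss alongside TOM20 without detergent indicates surface binding, which gentler, detergent-free homogenization and a 150 mM KCl wash should reduce. Protection until detergent is added, as for a matrix protein, supports an internal pool worth confirming by imaging, such as immunogold electron microscopy with a secondary-only control.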